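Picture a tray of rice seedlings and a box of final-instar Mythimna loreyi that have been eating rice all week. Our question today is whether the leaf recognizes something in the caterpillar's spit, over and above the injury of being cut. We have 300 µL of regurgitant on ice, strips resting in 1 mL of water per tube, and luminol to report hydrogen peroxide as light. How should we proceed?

First, dialyze that regurgitant across a 3.5 kDa membrane. Clear the debris, give it a night in cold water with several changes, and save the contents of the bag.

Why bother? The spit does two things at once. It provokes peroxide production, and it suppresses the glow by which you would see it. One part in five hundred can make a real burst invisible. You might suggest diluting more, but you would dilute the trigger equally. You might suggest heat, but the culprit seems to be small, and cooking is unlikely to remove it. Dialysis lets it out while large elicitors stay behind. Small elicitors can leave too, so claim nothing about those.

Now dose at one in a hundred. If our 300 µL swells to 360, each tube gets 12 µL instead of 10. Read before dosing, then around hours one, three and five, with water-treated strips alongside. Use a standard curve and subtract each starting value.

And test your preparation without leaves. If it still dims a 2 µM peroxide spike, back into the bag it goes.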